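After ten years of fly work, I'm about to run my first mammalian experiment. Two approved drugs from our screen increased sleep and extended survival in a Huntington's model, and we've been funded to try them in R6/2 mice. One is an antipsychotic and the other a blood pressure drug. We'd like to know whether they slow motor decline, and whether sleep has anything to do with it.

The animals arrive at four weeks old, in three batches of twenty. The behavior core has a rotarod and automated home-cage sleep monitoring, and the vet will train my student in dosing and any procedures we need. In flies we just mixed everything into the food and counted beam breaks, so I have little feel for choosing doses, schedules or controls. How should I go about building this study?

I'd run vehicle and one dose of each drug, twenty mice per arm, with all three arms in every batch. Randomize by sex and litter, keep your student blind, and get CAG repeat lengths, since they affect progression. If possible, add ten wild-type littermates as a healthy reference.

Choose doses before the first batch arrives. Start from published chronic mouse studies, because fly doses won't translate, and pilot three levels in about four wild types each. Take the lowest that increases sleep without impairing movement the following night. Check plasma levels, blood pressure for the antihypertensive and catalepsy for the antipsychotic, then confirm tolerability in a few R6/2 mice, which are frailer.

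Let the animals settle for a week, collect baselines in week five, and dose daily at lights-on from six to twelve weeks. Gavage at 5 to 10 mL/kg gives reliable timing. Medicated food is gentler and suits long-acting drugs, but intake changes as the mice sicken. Agree on humane endpoints with the vet, provide wet mash, and handle quietly, as R6/2 mice are prone to seizures.

Make rotarod the primary outcome, accelerating from 4 to 40 rpm over five minutes. Train for three days, then run three trials every two weeks, with weight and grip strength alongside. Both drugs can impair performance acutely, so test late in the dark phase, before the next dose, and again after a washout of about a week. Benefit that persists suggests slowed decline.

Record sleep for three days in the weeks between motor tests, housing all arms identically. Like beam breaks, these monitors can mistake stillness for sleep, and may overstate it more under one drug, especially if your antipsychotic is a sedating, antihistaminic one. So compare total and NREM sleep by EEG/EMG in four to six extra mice per arm, at the study's doses and dosing time, across both light and dark phases. If the monitors show equal gains but only one drug slows decline, sleep duration could still explain the difference unless EEG confirms the match.

Sixty mice can show whether early sleep gains predict later motor benefit, but causation needs a follow-up. Take the better drug and compare lights-on with lights-off dosing, then ask whether an unrelated hypnotic, such as an orexin antagonist, reproduces the benefit.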